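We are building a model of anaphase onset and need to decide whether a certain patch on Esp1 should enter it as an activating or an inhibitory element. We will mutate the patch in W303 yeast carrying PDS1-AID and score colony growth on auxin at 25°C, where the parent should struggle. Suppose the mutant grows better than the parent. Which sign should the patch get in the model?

Find out what extra wild-type ESP1 does to this strain before choosing a sign. The need follows from how the growth score arises.

Securin both inhibits separase and helps it enter the nucleus, so poor growth could in principle reflect too much activity or too little. Treating the degron as a null suggests too little, making your rescuing mutant more active and the patch inhibitory. But depleted W303 cells at 25°C suffer from too much: extra ESP1 or ESP1-3D worsens growth, while esp1-3A partly restores it. The deletion is no guide, as both alleles harm pds1Δ cells.

A known increase in separase links growth to direction. Spot cells carrying centromeric ESP1 or empty vector, with and without auxin. Rescue points to too little separase, and no change leaves the sign unassigned.

If extra ESP1 hurts only on auxin, your mutant is probably less active, although altered localization or binding could look the same. Losing the patch would then lower activity, so enter the intact patch provisionally as activating.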